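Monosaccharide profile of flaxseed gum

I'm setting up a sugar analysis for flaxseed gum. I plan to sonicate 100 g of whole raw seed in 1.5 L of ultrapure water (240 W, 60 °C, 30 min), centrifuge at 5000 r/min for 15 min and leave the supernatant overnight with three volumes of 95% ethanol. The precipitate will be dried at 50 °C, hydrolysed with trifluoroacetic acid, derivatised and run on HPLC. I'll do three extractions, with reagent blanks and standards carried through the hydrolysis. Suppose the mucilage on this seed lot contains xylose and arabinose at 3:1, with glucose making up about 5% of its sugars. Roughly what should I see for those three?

You should see xylose and arabinose at close to 3:1, with glucose as a minor component at roughly 5% of total sugars. As a rough allowance for ordinary analytical variation, a ratio of 2.5 to 3.5 and glucose of 4 to 7% would be unsurprising.

Flax mucilage sits in the outermost layer of the seed coat and swells into warm water readily, so whole seeds give it up without being broken open. Centrifugation removes the seeds and debris, and three volumes of 95% ethanol bring the mixture to about 70%, which precipitates the gum while leaving most free sugars and sucrose in solution.

Sonication could change the profile if it destroyed particular sugars or released a substantial amount of other seed polysaccharides. Neither is likely under your conditions. The power is at most 0.16 W/mL, and the main effect of cavitation on a dissolved polysaccharide is to shorten its chains. That can lower viscosity and molecular weight, but it leaves nearly all the sugar residues intact and the fragments large enough to precipitate. You will be hydrolysing those chains to monomers anyway. As for extra glucose, mature flaxseed contains very little starch, its cellulose is insoluble, and the tough seed coat keeps the embryo's polysaccharides largely out of the extract during 30 minutes at 60 °C.

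Trifluoroacetic acid hydrolysis releases xylose and arabinose readily, and carrying the standards through that step approximately corrects for their degradation and for differences in derivatisation response. Because the two sugars have the same molecular mass, their ratio will be the same by weight or by moles. Your three extractions should give a representative profile of the gum as planned.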